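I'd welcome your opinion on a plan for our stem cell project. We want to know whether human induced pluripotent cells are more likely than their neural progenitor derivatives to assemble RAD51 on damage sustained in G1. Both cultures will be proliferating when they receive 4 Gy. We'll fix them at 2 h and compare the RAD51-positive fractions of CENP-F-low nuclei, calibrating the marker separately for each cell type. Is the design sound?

It needs a control for division during recovery. Calibration tells you which cells are in G1 at fixation, but some may have been irradiated before their last mitosis. In normal human fibroblasts 2 h after 10 Gy, such cells can show RAD51 foci in G1. That may or may not be substantial in your cultures, but if one type sends more damaged cells through mitosis, it could falsely appear to have the stronger G1 response.

For each type, set up nocodazole and vehicle arms, both with and without irradiation. Try 50 ng/mL first, added an hour before exposure and left until fixation. Check separately in each type that no anaphases or telophases remain and that S/G2 RAD51 foci are undiminished. Where either check fails, try another mitotic inhibitor or live imaging. Early S cells could pass for G1 here, so also try continuous EdU and score only unlabelled, CENP-F-low, 2N nuclei.

If a verified block changes neither result, your original comparison stands. If it lowers either, compare the blocked cultures and treat their signals as upper limits on the G1 response.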